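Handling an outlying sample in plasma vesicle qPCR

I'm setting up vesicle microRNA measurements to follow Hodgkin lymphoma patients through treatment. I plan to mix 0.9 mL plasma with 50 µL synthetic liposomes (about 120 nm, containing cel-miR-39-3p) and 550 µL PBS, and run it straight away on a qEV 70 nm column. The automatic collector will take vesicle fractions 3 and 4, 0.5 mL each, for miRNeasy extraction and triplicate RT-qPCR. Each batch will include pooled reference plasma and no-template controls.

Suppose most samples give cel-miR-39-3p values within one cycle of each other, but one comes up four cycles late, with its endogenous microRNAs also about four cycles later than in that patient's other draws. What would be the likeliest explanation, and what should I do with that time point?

Four cycles means roughly sixteenfold less signal. Since the spike goes in at a fixed amount, a change in the patient's vesicle output would not delay it, so I'm looking for something that affected both kinds of RNA together.

I do wonder whether liposomes follow natural vesicles through the column. Size exclusion for vesicles relies on particles being intact, largely excluded from the pores and not sticking to the resin. Liposomes of 120 nm, run straight away, should meet those conditions. A modest elution offset could bias absolute recovery, but it would be similar across samples. It would hardly produce one sixteenfold drop matched by the endogenous targets while the other spikes agree within a cycle.

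I also can't distinguish lost RNA from inhibition using these values alone. Diluting the RNA fivefold before reverse transcription should cost about 2.3 cycles, and a clearly smaller delay would indicate inhibition.

My reading is a technical failure in that sample, most likely poor recovery during fraction collection or extraction. I would flag it and rerun another plasma aliquot from the column step. If none remains, I would keep a flagged, spike-normalised value, provided inhibition is absent and the targets remain quantifiable, and otherwise record it as missing. I would not read the raw drop as a treatment response.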